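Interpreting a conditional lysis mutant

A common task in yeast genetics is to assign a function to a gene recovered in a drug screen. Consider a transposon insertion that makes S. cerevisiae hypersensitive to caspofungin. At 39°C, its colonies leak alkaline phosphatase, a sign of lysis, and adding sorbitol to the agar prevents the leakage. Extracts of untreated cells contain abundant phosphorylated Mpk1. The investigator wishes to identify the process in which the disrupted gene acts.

Such observations arise whenever internal pressure is too great for the wall containing it. Faulty construction is one route. Another is glycerol accumulation, which draws in water and prompts the cell to strengthen its wall. Heat then adds stress, caspofungin prevents strengthening, and sorbitol reduces the pressure. Assuming weakness can therefore reverse the truth.

Three comparisons with wild type separate the routes.

1. Record A600(t)/A600(0) for washed log-phase cells in water (initial A600 about 0.7), with and without Zymolyase 20T at 150 µg/ml. Defective walls tend to digest quickly and fortified walls slowly.
2. Determine intracellular glycerol in unstressed cells and divide by culture density. Include fps1Δ, which lacks the export channel, as a high standard.
3. Remove GPD1 and GPD2 together from the mutant. Relief of lysis, drug sensitivity and Mpk1 phosphorylation implicates glycerol as the cause.

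Slow digestion, elevated glycerol and suppression together favor glycerol homeostasis, while the converse favors wall biogenesis. The pressure explanation rests on limited evidence, with turgor inferred, so establish all three results in the strain at hand.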